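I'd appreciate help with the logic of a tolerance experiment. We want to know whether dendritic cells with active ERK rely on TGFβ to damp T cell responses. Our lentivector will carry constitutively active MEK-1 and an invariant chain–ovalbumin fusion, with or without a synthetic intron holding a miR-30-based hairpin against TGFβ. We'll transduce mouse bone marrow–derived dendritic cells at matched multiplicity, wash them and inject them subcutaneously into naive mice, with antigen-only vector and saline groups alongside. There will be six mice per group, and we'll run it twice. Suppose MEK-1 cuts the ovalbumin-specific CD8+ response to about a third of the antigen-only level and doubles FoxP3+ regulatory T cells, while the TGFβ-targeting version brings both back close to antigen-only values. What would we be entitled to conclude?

The knockdown vector adds both an intron and a hairpin, so the first question is whether either could disable MEK-1. Splicing or Drosha cleavage during packaging can lower titre, but matching functional multiplicity covers that. Splicing could also remove the hairpin from vector genomes, which would weaken the reversal. In transduced cells, an intronic hairpin is processed while largely sparing the mature message, and introns usually maintain or improve expression. A general expression failure would push the CD8+ response towards saline values. The artefact would instead require losing most MEK-1 activity while retaining effective antigen presentation, which is possible but unlikely.

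The hairpin could also trigger interferon, compete with endogenous microRNAs or silence another gene. These effects would have to cancel a threefold suppression and remove the regulatory T cell increase. A miR-30 hairpin expressed from a few integrated copies is a comparatively mild stimulus, so this is less likely than its intended action on a cytokine known to produce both effects.

Vector particles, residual plasmid DNA, culture serum and washing can all affect dendritic cell maturation, and surface-bound vector can reach host cells. These exposures are shared by the vector groups, however, so they are unlikely to generate this pattern.

The result would support the conclusion that MEK-1-activated dendritic cells rely substantially on their own TGFβ to damp the CD8+ response and increase FoxP3+ cells in this model. Before calling that proven, confirm reduced TGFβ with preserved phospho-ERK, and include an irrelevant hairpin in the same intron in the repeat. The expected outcome is that this control still suppresses. The experiment would not show that ERK raises TGFβ production, that the regulatory cells cause the CD8+ reduction, or that tolerance survives rechallenge.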